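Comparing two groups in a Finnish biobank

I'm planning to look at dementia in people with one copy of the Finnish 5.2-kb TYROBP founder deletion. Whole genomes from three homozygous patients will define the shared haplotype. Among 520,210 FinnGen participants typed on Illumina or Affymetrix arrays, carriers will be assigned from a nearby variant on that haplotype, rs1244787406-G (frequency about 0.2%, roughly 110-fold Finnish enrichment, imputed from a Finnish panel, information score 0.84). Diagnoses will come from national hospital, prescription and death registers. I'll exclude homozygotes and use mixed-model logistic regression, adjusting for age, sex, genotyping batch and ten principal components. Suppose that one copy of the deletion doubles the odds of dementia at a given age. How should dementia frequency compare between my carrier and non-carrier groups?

Let's imagine we finish with an odds ratio near one, although batch, ancestry and relatedness all looked well controlled. Working backwards, we reach the step those checks cannot see: we never observed the deletion in these participants. We inferred a marker from the arrays, then inferred the deletion from the marker.

How wrong would the labels have to be? At an allele frequency of 0.2%, we expect roughly 2,000 carriers. If 80% really have the deletion, a true odds ratio of two becomes roughly 1.8. If only half do, we still see about 1.5. To sink to 1.2, about four in five would have to be mislabelled. An information score of 0.84 is a model-based estimate, but with a Finnish panel and a long founder haplotype it points to modest error. Missed carriers barely alter a comparison group of over half a million.

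We could also impute the marker perfectly and be misled if it predates the deletion and often occurs without it. Three homozygous patients cannot exclude that. However, a nearby marker this rare and this enriched in Finland most likely passed through the same bottleneck on the same chromosome. Its frequency also implies about four homozygotes per million, the right order for Nasu-Hakola disease in Finland. A large excess of deletion-free copies is therefore unlikely, and breakpoint PCR in a few dozen assigned carriers would measure it directly.

We should expect dementia to be clearly more frequent in the carrier group at a given age, with an adjusted odds ratio a little below two, roughly 1.7 to 1.9 before sampling error. If 5% of comparable non-carriers were affected, we would see about 8 to 9% of carriers, or roughly 170 cases where 100 were expected. The design should detect that comfortably.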